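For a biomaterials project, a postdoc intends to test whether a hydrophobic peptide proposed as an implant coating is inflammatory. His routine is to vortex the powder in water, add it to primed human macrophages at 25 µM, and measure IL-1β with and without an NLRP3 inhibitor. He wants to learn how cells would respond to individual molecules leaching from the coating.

A cytokine reading reflects undissolved peptide as well as whatever is in solution. Candidalysin shows why this matters: water leaves microparticles, cuts its THP-1 cytotoxicity about tenfold, and gives NLRP3-dependent IL-1β release, whereas 1 µM prepared in DMSO bypasses NLRP3. Even that result varies between labs, and his peptide may behave differently. Neat DMSO is nevertheless the place to start. He should titrate with matched vehicle, inspect both preparations microscopically, and attribute NLRP3 activation to leached molecules only if the inhibitor also works on a preparation free of particles.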